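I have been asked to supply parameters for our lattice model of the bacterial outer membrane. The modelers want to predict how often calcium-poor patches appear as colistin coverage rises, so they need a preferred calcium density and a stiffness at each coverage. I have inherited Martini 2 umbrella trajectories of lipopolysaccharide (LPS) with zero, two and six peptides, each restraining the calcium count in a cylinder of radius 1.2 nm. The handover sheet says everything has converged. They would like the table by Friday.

Patch probabilities go as exp(−ΔF/RT), so whatever I supply ends up in an exponent. If my stiffness trend runs backward, their model could have colistin suppressing patches that it actually promotes.

That is a real possibility here. Taking calcium out of Martini 2 LPS can immobilize the sugars, remaining ions and water, and higher peptide coverage needs less depletion to do it. I might be fitting a fluid in one row and a glass in the next. A stuck window gives steady statistics, so the handover sheet does not settle this.

First I will put every window on the scale ξ = N/(πr²), using the smoothly switched calcium count, and tally the phosphates that follow the ions out.

Next I will average lateral densities over each window's last microsecond, separately for calcium, LPS core and water among the headgroups. Moving water should smear out. If it forms crisp dots, I cannot blame the usual slowness of LPS.

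For that same microsecond I need RMSF = √⟨|x − ⟨x⟩|²⟩, the fluctuation of each lipid A phosphate, averaged and plotted against ξ. An unbiased membrane without peptide sets normal mobility. A drop accompanied by dotted maps gives the onset for each coverage, and earlier blocks will show when it set in.

Only afterward will I construct the profiles, flag frozen stretches and fit F = k(ξ − ξ₀)² + c around the minima. I will hand over the preferred density ξ₀ and stiffness k with the range where all three coverages stay mobile. If there is none, or k climbs in step with freezing, I must tell the modelers that these runs cannot isolate a displacement effect.

Even the mobile fits will be provisional, since that restriction is not a validated correction and some ordering may be physical. I will request atomistic runs with and without peptide, screened identically, to check the sign.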